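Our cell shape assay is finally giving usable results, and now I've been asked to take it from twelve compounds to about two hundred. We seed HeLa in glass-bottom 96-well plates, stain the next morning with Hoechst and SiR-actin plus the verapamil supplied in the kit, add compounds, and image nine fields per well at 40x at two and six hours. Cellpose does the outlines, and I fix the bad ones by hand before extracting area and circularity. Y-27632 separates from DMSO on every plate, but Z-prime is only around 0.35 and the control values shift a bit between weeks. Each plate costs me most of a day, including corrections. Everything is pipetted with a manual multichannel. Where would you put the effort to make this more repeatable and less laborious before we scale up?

I'd change the stain first. SiR-actin stabilises filaments and, with verapamil, can make HeLa bleb within an hour. Even 100 nM alone can cause blebs and aggregates by six hours. That could distort circularity and cost you Z-prime, so check by comparing stained and unstained DMSO wells in transmitted light at both times.

Area and circularity don't need live cells, so I'd make this a fixed endpoint assay and drop the hand corrections. Use existing data to choose a provisional time point, then fix in 4% formaldehyde for 15 minutes, permeabilise, and stain with phalloidin and Hoechst. Plates can then be batched and imaged unattended.

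After that, I'd work in this order:

- Rerun old plates without corrections, using well medians. If Z-prime barely changes, stop editing. Otherwise, train Cellpose on your corrected masks, test it on a separate phalloidin plate, and automatically exclude border objects and debris.
- Try four fields at 20x, which covers nearly twice your current area with enough resolution for shape.
- Standardise seeding, since density strongly affects shape. Start around 4,000 cells per well, keep passage range and flask confluence consistent, mix the reservoir often, and rest plates for 30 minutes at room temperature before incubation.
- Prepare compound source plates for a single transfer at constant DMSO, ideally 0.1 to 0.2%. An electronic multichannel is the first thing I'd buy.
- Spread six to eight wells each of DMSO and 10 µM Y-27632 across every plate, and normalise within plates to absorb the weekly shifts.

A Z-prime of 0.35 is workable for a replicated imaging screen. Try solidity too, since it may capture Y-27632's thin processes better, and record cell count to flag toxicity.

Before scaling, run a half DMSO, half Y-27632 plate in alternating columns on three days to check separation and edge effects, then retest your twelve compounds, since the old stain may have altered their effects. Using only the inner 60 wells, two hundred compounds at one dose take five plates per replicate. Run two replicates on different days with different layouts, then retest hits with a dose response.

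If you need both time points, fix duplicate plates. Save live imaging for hits whose kinetics matter, and use SiR-XActin, which binds more weakly and disturbs actin less. Add 0.5 to 1 µM two hours ahead, without verapamil or washing, and repeat the unstained comparison.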